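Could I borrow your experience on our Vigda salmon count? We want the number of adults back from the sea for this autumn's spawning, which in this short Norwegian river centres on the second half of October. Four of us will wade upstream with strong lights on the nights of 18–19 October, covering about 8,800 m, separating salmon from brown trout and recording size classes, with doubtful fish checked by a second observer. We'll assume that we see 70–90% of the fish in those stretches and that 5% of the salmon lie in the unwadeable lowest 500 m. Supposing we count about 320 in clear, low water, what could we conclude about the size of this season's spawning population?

Let's follow a salmon from the fjord to our notebook. It has to enter the river, survive until spawning, be present on 18–19 October, lie in a stretch we wade, be seen, and be identified correctly.

At the notebook end, it could be recorded as a trout, or move upstream and be counted twice. Clear water and a second observer should keep those errors small, and it would take about 30 net mistakes to shift the result by 10%. It could also hide in a pool or lie in the lowest 500 m, but we have allowed for both. Dividing 320 by 0.95 and then by 0.9 or 0.7 gives about 375–480 fish, with 420 at 80% detection.

Now we step back to being present on those nights, for which we have no correction. Spawning extends over weeks, while an individual female can finish in days. In a short river, the sea is only hours from the spawning gravel, so a fish can wait in the fjord, enter late, spawn and leave promptly. Our dates fall early in the main period, and the low water that helps us see may also delay entry. Late fish are then still outside, while the earliest may have gone. Neither belongs to the 10–30% that we assume we overlook.

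How much would that matter? If just 15% are absent, our central figure becomes about 495, already beyond the range. If a third are absent, it becomes 630. Those are illustrations, but absence on that scale is plausible here, and one pass cannot measure it.

We can conclude that roughly 375–480 adults were in the river on those nights, given our assumptions. The season's spawning population is probably larger, possibly substantially, so we should report this as a likely minimum. For a seasonal total, we need a directional counter or video at the mouth, or repeated counts combined with residence times from tagged fish.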